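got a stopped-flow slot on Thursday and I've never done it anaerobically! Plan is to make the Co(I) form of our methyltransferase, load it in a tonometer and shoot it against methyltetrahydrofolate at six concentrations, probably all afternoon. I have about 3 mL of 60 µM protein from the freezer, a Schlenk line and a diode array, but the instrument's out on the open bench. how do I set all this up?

An open bench is fine, provided you scrub the flow path overnight and rehearse with something cheap. I'd do it like this:

1. On Wednesday, fill the syringes and lines with anaerobic buffer containing about 0.5 mM protocatechuate and 0.1 U/mL protocatechuate dioxygenase. A few millimolar dithionite also works, but needs thorough rinsing out. Bubble nitrogen through the water bath and purge around the pistons if possible.
2. On Thursday, flush with anaerobic buffer and shoot partly reduced methyl viologen against it. The blue should hold for several minutes.
3. Dilute the protein to 20 µM, giving 9 mL and 10 µM after mixing, enough for an absorbance change of roughly 0.2 at 390 nm over 1 cm. At 100 µL per shot, five shots at six concentrations use 3 mL, leaving room for priming and controls.
4. Give the tonometer 10 to 15 gentle vacuum and argon cycles over half an hour, without foaming. Titrate in titanium(III) citrate from a gastight syringe until the 390 nm peak stops growing, then leave a modest excess. Use at least 50 mM buffer and keep slight argon overpressure. If titanium interferes, photoreduction with deazaflavin and EDTA is a good alternative.
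5. Prepare methyltetrahydrofolate in argon-sparged buffer, shielded from light. Try 0.1, 0.2, 0.4, 0.8, 1.5 and 3 mM before mixing, counting only the active isomer. Load from gastight syringes, flushing the ports to exclude bubbles.
6. Shoot protein against buffer first, then work upwards in concentration. Collect on a logarithmic timebase, initially for 60 seconds. Methylation should lower 390 nm and raise about 525 nm (about 450 nm if base-off), whereas growth at 475 nm suggests oxidation.
7. Repeat the buffer shot hourly and your first concentration at the end. Fit exponentials and plot the observed rates against concentration.

If your stock is in Tris, check beforehand that a reduced aliquot lasts the afternoon. Tris can speed the decay of Co(I) to Co(II) without oxygen in the photoreceptor CarH, though your enzyme may differ. If it fades, try an aliquot exchanged into 50 mM sodium phosphate and 100 mM NaCl at pH 7.5.

The diode array's white light can photolyse your methylcobalamin product, so compare one trace at reduced intensity. If they differ, switch to single-wavelength detection.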